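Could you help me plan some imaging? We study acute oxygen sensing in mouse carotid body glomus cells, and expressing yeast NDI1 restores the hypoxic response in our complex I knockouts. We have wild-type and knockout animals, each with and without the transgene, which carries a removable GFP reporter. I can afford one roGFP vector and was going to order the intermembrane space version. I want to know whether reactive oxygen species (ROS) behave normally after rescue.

The ROS you record reflect a balance between sources. When oxygen drops, matrix dehydrogenases produce less, while reduced ubiquinone builds up. That buildup seems to stall NDI1 and make it spill electrons on its matrix side, turning the usual fall there into a rise. Escaping peroxide could then give you a convincingly normal intermembrane trace.

So spend your money on matrix-targeted roGFP, and remove the GFP reporter, whose fluorescence would contaminate it.

Image all four genotypes continuously through baseline, roughly 15 mmHg oxygen and reoxygenation. After subtracting background, calculate F400/F484 and take the late hypoxic value minus baseline. Confirm recovery, then test the probe with 0.1 mM hydrogen peroxide.

I would expect negative changes without NDI1 and positive changes with it, including in transgenic wild types, which are therefore no neutral control. The evidence is slim, so check direction and scatter in a pilot.

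Finally, confirm that the hypoxic NADH rise survives 1 µM rotenone in NDI1 cells. Because NADH signaling also returns, matrix oxidation alone won't prove that ROS drives your rescue.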